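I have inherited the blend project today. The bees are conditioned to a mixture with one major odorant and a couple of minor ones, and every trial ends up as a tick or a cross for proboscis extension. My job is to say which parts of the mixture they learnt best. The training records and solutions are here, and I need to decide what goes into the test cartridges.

I should test every odorant at one common dilution, about a tenth of the minor ones' training concentration, before the stronger levels. A tick cannot tell me how firm a memory is, and at training strength even shaky memories may earn ticks. With little odour, I expect only well learnt components to keep pace with the blend.

I will need separate bees to show that each faint odorant is learnable and distinguishable. Few data underpin the factor of ten, so I will pilot it and go lower if everything still ties.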